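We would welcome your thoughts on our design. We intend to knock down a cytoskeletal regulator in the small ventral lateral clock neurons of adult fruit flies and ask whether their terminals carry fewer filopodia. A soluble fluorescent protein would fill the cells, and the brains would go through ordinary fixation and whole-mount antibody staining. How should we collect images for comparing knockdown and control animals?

Change both the label and the preparation. A soluble fill can fail to reveal these filopodia even in living cells, and many can be lost to view after fixation and detergent staining, with no obvious harm to the arbor. Your controls could look nearly bare, leaving little room to detect a reduction.

Put the same membrane reporter, such as CD8::GFP, in both genotypes. Dissect unfixed brains, mount them in saline and image native fluorescence immediately, keeping the delay equal between groups.

Before relying on the numbers, score identified terminals blind when fresh, after fixative only and after full staining. Include unfixed brains held in saline for the same periods.

I think processing is the probable reason for the shortfall. If counts fell just as much in the saline controls, I would reconsider that. If they rose there, I would suspect that dissection creates some protrusions. And if fixative alone preserved the live counts, I would accept detergent-free fixation for your experiment.

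Unless you get that last result, compare the genotypes in freshly dissected tissue.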